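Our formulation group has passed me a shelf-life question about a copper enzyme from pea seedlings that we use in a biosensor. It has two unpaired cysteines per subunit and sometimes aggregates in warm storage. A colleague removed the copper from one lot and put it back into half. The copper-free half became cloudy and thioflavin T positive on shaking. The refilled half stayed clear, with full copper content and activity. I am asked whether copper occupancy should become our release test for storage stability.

Those unpaired cysteines bother me. In SOD1, adding copper back can irreversibly oxidize thiols without spoiling metal content or activity, and the product can be unusually resistant to aggregation. Causation is unproven even there, so I must test our enzyme directly. Production lots never undergo refilling and might not share its benefit.

I'll measure copper in an ordinary lot, find a stress that aggregates it, and put refilled enzyme through the same stress. SOD1 conditions may not transfer. I'll also remove the copper again to see whether aggregation returns.

For thiols, I'll start with three hours at 37 °C and pH 7 in 1% SDS, combining 0.5 mg/ml enzyme with 3 mM freshly made 5 kDa maleimide-PEG. Labeled cysteines slow migration on SDS-PAGE, so I can compare copper-free and refilled samples against the ordinary lot. Any loss calls for intact mass (+32 or +48 Da) and another labeling after reduction and reductant removal.

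Unchanged thiols plus reversible protection would support an occupancy test. Without both, my recommendation must rest on ordinary versus copper-free enzyme, at their measured copper contents.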